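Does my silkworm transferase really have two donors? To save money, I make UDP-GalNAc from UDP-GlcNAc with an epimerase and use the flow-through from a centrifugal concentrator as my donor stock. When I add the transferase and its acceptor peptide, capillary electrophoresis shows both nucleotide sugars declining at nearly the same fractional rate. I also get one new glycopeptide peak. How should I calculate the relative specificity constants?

Hold off on fitting those curves. Two donors falling together while one product rises is what you would expect if some epimerase got through the concentrator. Your transferase removes its preferred donor, and the epimerase replaces it at the expense of the other. The membrane's stated cutoff does not guarantee against this.

Add fresh UDP-GlcNAc to some flow-through, leave out the transferase, and follow it for as long as your assay runs. The addition matters because an equilibrated stock looks unchanged whether or not it contains epimerase. If UDP-GalNAc grows, try another removal method, confirm that the donors survive, and repeat the check.

Next, identify the sugar on the peptide. GlcNAc and GalNAc add the same mass, and the glycopeptides might comigrate, so release the sugar and compare it with standards. Also offer UDP-GlcNAc that has never met the epimerase, and a little pure UDP-GalNAc separately.

Until each donor gives its own product without interconversion, all you can report is that at least one is accepted.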